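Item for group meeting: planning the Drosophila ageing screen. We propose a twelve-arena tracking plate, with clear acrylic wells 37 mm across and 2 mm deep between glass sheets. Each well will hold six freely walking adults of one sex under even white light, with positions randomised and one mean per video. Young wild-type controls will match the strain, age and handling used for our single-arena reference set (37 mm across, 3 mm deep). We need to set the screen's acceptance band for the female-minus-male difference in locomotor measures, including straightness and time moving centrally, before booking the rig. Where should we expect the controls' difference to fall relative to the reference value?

My starting expectation is that the sex difference should carry over, since strain, age, handling and diameter match, and subtracting males from females cancels any shared effect of the rig. Randomisation deals with position, even lighting limits phototaxis, and one mean per video avoids treating interacting flies as independent. Seeing neighbours through clear acrylic could matter, but probably less than meeting five companions in the same well.

For the difference to move, something must affect the sexes unequally, and the drop from 3 mm to 2 mm is a good candidate. Females are larger than males. Both can walk under a 2 mm ceiling, but a fly standing roughly a millimetre high has little room to turn onto the wall, flip to the ceiling or pass another walking upside down. The wall itself also becomes narrow relative to the leg span. Females should meet these limits first, so subtraction would not cancel the effect.

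Which way would that push things? Following the rim produces long, smooth runs and little central time. If females find the rim harder to use, or are interrupted more often, their paths should become less straight and more of their movement should fall in the centre, while males change less. That seems more credible to me than equal responses, because these measures depend so directly on behaviour at the wall.

I therefore expect a real risk that healthy controls will miss a band centred on the reference. My best guess is a lower female-minus-male value for straightness and a higher one for time moving centrally, possibly enough to erase or reverse a small difference. I am moderately confident of a shift, less sure of its direction, and cannot give its size. I would build the plate 3 mm deep to match the reference, and confirm the band with a short run of young controls on that plate before booking the screen.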